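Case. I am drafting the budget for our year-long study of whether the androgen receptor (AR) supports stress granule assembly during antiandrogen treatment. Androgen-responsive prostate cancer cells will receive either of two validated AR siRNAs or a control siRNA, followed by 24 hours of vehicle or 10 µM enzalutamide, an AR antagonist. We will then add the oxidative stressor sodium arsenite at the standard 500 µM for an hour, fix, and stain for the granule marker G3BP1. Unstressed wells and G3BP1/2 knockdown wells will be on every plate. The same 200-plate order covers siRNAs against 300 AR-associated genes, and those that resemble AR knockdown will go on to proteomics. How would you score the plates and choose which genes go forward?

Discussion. The score has to detect a partial loss of granule assembly, since AR is proposed to support the process and need not be essential. Several features of the design could obscure that. Off-target silencing is reasonably covered for AR by two validated siRNAs. Enzalutamide and knockdown may overlap in effect, but the vehicle arm will expose this. Both can slow growth, which measurements on individual cells should largely accommodate.

Arsenite is a harder problem. In commonly used cell lines, 500 µM for an hour is known to drive granules into nearly every cell. That makes it a good positive control, but it may overwhelm a modest contribution from AR. If AR knockdown then looks like control siRNA, selecting genes that resemble it would select genes that do nothing, and the proteomics budget would follow them.

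The G3BP1/2 wells might seem to guard against this by proving that the assay can detect a loss. However, that knockdown removes the very antigen being stained. Those wells will lose visible puncta whether or not granules remain, so they could give excellent plate statistics for an assay with no sensitivity to partial effects. Likewise, any siRNA that lowers G3BP1 abundance could pass as an assembly defect. Neither the unstressed wells nor a larger number of plates resolves this.

The 200-plate order should therefore wait for a small pilot that titrates arsenite from about 50 to 500 µM, with control, AR and G3BP1/2 siRNAs, with and without enzalutamide. An independent granule marker such as eIF3b should be co-stained in the pilot and the screen. The score should be the fraction of that marker in granules per cell, summarised by well and normalised to control siRNA on the same plate under the same drug treatment.

Saturation is likely, though unproven in these cells. The screen should be funded at a submaximal dose where both AR siRNAs reproducibly lower the score, and genes that repeat that pattern across vehicle and enzalutamide should advance. If no dose separates AR knockdown from control, there is no phenotype to match.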